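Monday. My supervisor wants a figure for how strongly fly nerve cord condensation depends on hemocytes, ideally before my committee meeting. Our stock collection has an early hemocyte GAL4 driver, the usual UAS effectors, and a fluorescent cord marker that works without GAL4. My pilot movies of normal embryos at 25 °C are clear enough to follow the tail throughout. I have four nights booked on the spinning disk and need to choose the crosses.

Most people would reach for UAS-RacN17, since it leaves the cord bare of hemocytes. But those cells would be sitting in the head, still laying down collagen IV. I would get herniated guts, misshapen cords and almost no shortening, whereas embryos without hemocytes still shorten somewhat. My estimate would be too high.

So I will get rid of the cells by crossing the driver to UAS-hid, with a marked homolog to pick out control siblings. Killing with hid needs validating, and a serpent allele that prevents hemocyte formation is my fallback. I must stain at stages 13–14 and again later, counting survivors everywhere, especially in the head. If some remain, I will boost expression or report partial depletion, which probably understates dependence.

From stage 15, I will image every few minutes through the roughly three fast and nine slow hours, comparing matched ages and scoring damaged embryos separately. With S as length lost divided by starting length, my answer is 1 − S(depleted)/S(control).

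The case against RacN17 rests on small samples, so I will spend one night viewing it beside the ablation.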